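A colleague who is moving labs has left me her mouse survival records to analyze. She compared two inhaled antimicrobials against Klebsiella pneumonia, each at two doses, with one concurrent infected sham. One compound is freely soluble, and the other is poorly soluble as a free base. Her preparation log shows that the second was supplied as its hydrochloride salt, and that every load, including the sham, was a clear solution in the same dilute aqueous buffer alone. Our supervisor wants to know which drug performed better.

I should compare all four treated arms with the one sham and rank the drugs directly.

The poorly soluble free base made me pause, because a compound like that often leads people to nebulize a whole panel in 10% DMSO. The solvent may then cost a soluble drug most of its high-dose benefit without the sham giving any warning, although the evidence is narrow. Had that happened here, I would want the soluble drug tested in both water and DMSO, each with its own sham, before trusting the order.

But the salt dissolved in buffer, and these mice never inhaled a cosolvent. There is no DMSO effect to untangle and no second vehicle to bridge to.

I'll draw the survival curves, counting humane endpoints as events, and subtract sham survival from each arm's survival on the planned final day. Then I'll compare the two drugs at each dose with log-rank tests, allowing for the two comparisons. My report will give the survival differences with confidence intervals and name a winner only if the data support one.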